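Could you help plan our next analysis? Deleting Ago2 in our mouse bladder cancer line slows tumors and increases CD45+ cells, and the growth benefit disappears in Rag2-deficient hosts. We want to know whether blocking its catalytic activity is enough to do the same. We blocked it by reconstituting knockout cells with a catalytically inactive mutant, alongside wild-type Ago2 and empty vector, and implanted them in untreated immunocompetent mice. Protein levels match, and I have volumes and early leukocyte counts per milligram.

You can analyze this as an ordinary rescue experiment. Trouble arises when a systemic inhibitor stands in for a knockout, since it also reaches leukocytes and their precursors and may slow growth while reversing infiltration. Evidence on that is mixed, so any future drug would need checking. Your block is encoded in the implanted cells and the mice receive no compound, so host drug exposure cannot explain anything here.

1. Confirm that wild-type Ago2 restores faster growth and lower infiltration relative to empty vector.
2. Divide the mean volumes of the mutant and empty-vector groups by that of the wild-type rescue. Compare groups on log volumes and report confidence intervals.
3. Compare CD45+ cells per milligram across the same groups, treating each mouse as one observation.

If the mutant resembles empty vector on both measures, conclude that losing catalysis is enough to reproduce those effects of deletion. If it resembles wild-type rescue, catalysis is dispensable for them. An intermediate result suggests a partial contribution. You can proceed with the data you have.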